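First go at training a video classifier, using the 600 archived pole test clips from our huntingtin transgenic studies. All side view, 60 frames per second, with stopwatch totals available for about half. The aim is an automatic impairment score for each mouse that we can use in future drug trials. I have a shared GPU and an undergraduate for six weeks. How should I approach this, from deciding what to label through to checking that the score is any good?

I'd track body points with DeepLabCut or SLEAP, then build the score from a few interpretable measurements. With only 600 clips, a classifier trained on raw video can easily learn cohort, lighting or body size instead of impairment.

- In week one, catalogue mouse, line, age, sex, weight, genotype and study. Lock away about 20% of the mice, ideally a whole study, keeping each animal's clips together to prevent leakage. Write definitions for release, completed turn, landing, pause, slide and fall.
- In week two, label the nose, neck, mid-back, tail base and pole ends in 200 to 300 varied frames, including plenty of turns and poor performers. Fine-tune a pretrained network, which usually takes hours on one GPU.
- In week three, correct tracking failures and retrain. Have the student mark events in about 150 clips using BORIS, blind to genotype and including test clips. Score 50 yourself to measure human agreement.
- In week four, extract turn time, descent time, pauses and slides with simple rules, scaling distances by pole length. Flag low-confidence tracking for manual review.
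- In week five, summarise trials by mouse and age, then fit a penalised logistic regression for genotype, cross-validated by mouse. Use its linear predictor as the score, since probabilities saturate. With only a few dozen mice, average control-referenced z-scores instead. Either way, make sure that falls and slides count as poor performance, however fast.
- In week six, freeze everything and run the test set.

Don't assume that faster means healthier. Impaired BACHD and young N171-82Q mice can descend sooner than controls, perhaps through sliding or poor braking. This varies between labs, so plot your training set's times by genotype, line and age before building the score. If the direction changes, score those groups separately or rely on slides and falls. Define rescue as movement toward wild-type values, even if that means slower.

Look for event timing about as close to a human's as your two scorers are to each other. Compare totals with the stopwatch values on a Bland-Altman plot, remembering that those include reaction time. The score should be repeatable, worsen with age in mutants, agree with any rotarod data, survive adjustment for weight and separate genotypes at least as well as the stopwatch does.

Finally, calculate how many mice each method needs to detect a 30% rescue. If the score does no better, automated turn and descent times are still a useful result.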